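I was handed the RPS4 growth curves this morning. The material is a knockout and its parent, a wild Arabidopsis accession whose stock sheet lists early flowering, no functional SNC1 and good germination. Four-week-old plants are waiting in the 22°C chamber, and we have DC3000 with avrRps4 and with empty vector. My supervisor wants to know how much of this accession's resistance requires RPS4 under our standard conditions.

I should run the ordinary comparison at 22°C with the plants I have. I did pause over the chamber setting, because in Col-0 I would choose 24°C. In that background, an RPS4 knockout can match wild type at 22°C and lose all protection two degrees higher, partly because SNC1 supplies backup resistance in cooler air. A Columbia null would need a warmer retest before anyone called it redundancy. My accession has no working SNC1, however, so that compensation cannot occur, and I have no reason to expect the same shift.

I will infiltrate both genotypes with each strain at 5×10⁴ CFU/mL and plate on days 0, 2 and 4. For each genotype, I will subtract the mean log10 count with avrRps4 from the empty-vector mean. The parent's value minus the knockout's is my answer, which I will label with accession and temperature.

Any protection left in the knockout could come from another receptor. The evidence on temperature is thin and varies between labs, so I would check at 24°C before extending my claim to warmer conditions. Today's question needs only the standard run.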